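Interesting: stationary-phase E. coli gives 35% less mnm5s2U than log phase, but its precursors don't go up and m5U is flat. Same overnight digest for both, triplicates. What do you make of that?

My best bet is that the tRNA pool has shifted, though I would exclude sulfur loss before calling it biology. A biosynthetic block should raise a precursor, and flat m5U only shows that total tRNA input is comparable.

1. There may be less of the carrier tRNAs, mainly Lys and Glu, which would barely affect the nearly universal m5U. Check by northern blot against other tRNAs.
2. The mnm5s2U may have been oxidised, in cells or during the overnight digest. Identical incubations can give unequal losses if the extracts carry different amounts of metals. Desulfuration can yield a 4-pyrimidinone product that a precursor panel misses, so look for m/z 272.
3. A precursor may be going unseen. Check that you can detect s2U, mnm5U, nm5s2U and cmnm5s2U. Completely unmodified U34 would vanish into bulk uridine.

The quickest test is to redigest both RNAs for two hours and overnight, with and without deferoxamine and BHT. Add labelled mnm5s2U beforehand if available, and include a 1:1 digest mixture, which should read midway unless ion suppression differs. If you use Benzonase, phosphodiesterase I and alkaline phosphatase, also look for mnm5s2U left as a dinucleotide with uridine (m/z 610.1) or as an unidentified +154 Da product (about 458.1) that long digestion may favour. The spike misses both, but they explain the gap only if their share differs between phases.

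If the gap shrinks, blame the preparation. If it persists across independent cultures and the northerns are flat, measure thiolation per tRNA with an APM gel northern, or purify tRNA-Glu for LC-MS.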